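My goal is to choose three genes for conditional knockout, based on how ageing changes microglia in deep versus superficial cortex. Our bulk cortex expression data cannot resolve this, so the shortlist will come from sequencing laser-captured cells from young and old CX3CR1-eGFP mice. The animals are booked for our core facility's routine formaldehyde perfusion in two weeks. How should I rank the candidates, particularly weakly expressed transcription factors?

Change the perfusion first, because fixation reduces RNA yield and quality, making scarce transcripts hard to rank. Simply freezing fresh brains usually leaves eGFP too dim, whereas sucrose keeps unfixed cells identifiable through ethanol and xylene.

Ask the core for 20 ml of PBS, then 20 ml of 20% sucrose in PBS, with no fixative. Chill the brains overnight in 30% sucrose in PBS before freezing. Verify on a trial slide that dried cells are visible and the RNA integrity number exceeds 8. Then rank by effect size and consistency across mice, confirming finalists by in situ hybridization.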